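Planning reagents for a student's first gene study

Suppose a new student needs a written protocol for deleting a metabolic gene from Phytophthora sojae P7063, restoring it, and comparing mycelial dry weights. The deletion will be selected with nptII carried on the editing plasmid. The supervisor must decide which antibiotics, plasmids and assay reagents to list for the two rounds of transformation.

List G418 and nptII plasmid for both rounds, plus RT-PCR reagents. Between rounds, subculture several mutants without drug, then require no growth on 50 μg/ml G418 and no detectable nptII transcript. Slight resistance generates abundant false positives, whereas a positive genomic PCR does not disqualify a recipient.

Repeat selection succeeds in an Avr1b-1 knock-out of P7063. Its reliability elsewhere is uncertain, so specify a same-batch, no-plasmid control on G418, with another marker as the fallback if no line gives a clean plate. Write fresh nptII into the protocol as the default for complementation.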